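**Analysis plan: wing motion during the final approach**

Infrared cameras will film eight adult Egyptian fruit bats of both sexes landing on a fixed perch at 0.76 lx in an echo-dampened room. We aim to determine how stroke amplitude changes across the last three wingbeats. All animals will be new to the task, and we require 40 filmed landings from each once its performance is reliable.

**Preparation.** Initial training will take place at 28 lx. Using the filming level throughout would be simpler, but naive bats fail to reach 80% landing success at 0.76 lx even with approximately 100 trials. Animals with a background of lit practice rapidly recover that rate there.

Each bat must land on at least 80% of trials on two consecutive lit days. It will then complete about 90 additional lit trials, because transfer without them has yet to be shown to succeed. Retraining at 0.76 lx will follow, to the same criterion. Framing will be adjusted by moving the cameras only, since shifting the perch 15 cm in dim light reduces success to around half of trials.

**Sampling.** At an expected four landings in five trials, 40 landings will require about 50 trials per bat. Repeated approaches are more common in dim light and will be coded separately.

**Inclusion.** Amplitude will be summarised by wingbeat within each bat, using only flights filmed after that animal has requalified at 0.76 lx.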